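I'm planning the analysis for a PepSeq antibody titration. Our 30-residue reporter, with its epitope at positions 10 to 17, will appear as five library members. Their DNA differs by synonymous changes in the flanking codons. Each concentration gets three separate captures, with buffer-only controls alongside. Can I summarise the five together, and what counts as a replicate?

Pooling constructs that differ outside a binding site can be risky, because capture depends on the whole peptide. In PepSeq, a lone flanking cysteine tends to lower enrichment instead of adding avidity, possibly through disulfides, and other flanking replacements can push Z well up or down. An average would then blend unlike reporters.

Those effects require a changed amino acid, however, and your changes are synonymous. All five members display the same peptide.

Go ahead as usual. Convert counts to reads per million, calculate each member's Z against its abundance bin, and average the five within each capture. Treat the three captures as your replicates at each concentration.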